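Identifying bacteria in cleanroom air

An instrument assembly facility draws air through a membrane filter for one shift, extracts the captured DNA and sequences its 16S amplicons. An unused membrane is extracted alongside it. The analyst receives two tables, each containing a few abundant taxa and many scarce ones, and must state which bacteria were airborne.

Most reagent contaminants contribute at most about one template per PCR and therefore appear unpredictably. A taxon missing from the blank need not have been airborne.

Amplify several portions of blank extract separately. If one contaminant dominates throughout, let C be its abundance in the air sample. Taxa above C are accepted, and those below approximately 0.2 × C are excluded. The rest are considered likely only if absent from every blank. Lacking such a reference, a sparse sample requires replicate PCRs, with only repeatable taxa unexplained by controls retained.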